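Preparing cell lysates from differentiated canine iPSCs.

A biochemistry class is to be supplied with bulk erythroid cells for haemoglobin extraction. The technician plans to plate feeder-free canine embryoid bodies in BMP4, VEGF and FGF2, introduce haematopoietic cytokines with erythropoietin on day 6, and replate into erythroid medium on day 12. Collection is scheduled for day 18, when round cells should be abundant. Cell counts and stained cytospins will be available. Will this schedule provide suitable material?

The schedule is suitable. With replating on day 12, round cells reach their greatest abundance at about day 18 and are almost all erythroid, which is just what a haemoglobin preparation requires.

Waiting for a full dish causes trouble when the desired product is the CD34+CD45+ population. Those cells are found mainly on days 6–7 of this protocol and are undetectable by day 9, so they call for a day 7 harvest. The class, however, needs erythroid cells in bulk. Collecting early would sacrifice most of that material for no benefit.

The technician should make the day 6 medium change and the day 12 transfer as planned. On day 18, the round cells are collected and counted, and a cytospin is examined to confirm erythroid morphology. The remainder is washed and pelleted for lysis. Output varies between lines, so the number of wells should allow a margin. Extending culture to day 24 is useful for late erythroblasts, which this exercise does not require.

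The harvest should go ahead on day 18.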